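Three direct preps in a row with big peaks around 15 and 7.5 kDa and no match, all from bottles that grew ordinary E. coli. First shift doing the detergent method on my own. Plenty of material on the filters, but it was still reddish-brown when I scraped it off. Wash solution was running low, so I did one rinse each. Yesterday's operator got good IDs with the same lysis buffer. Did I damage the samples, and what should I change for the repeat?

You almost certainly didn't damage anything. Those peaks fit haemoglobin, with singly charged chains around 15 to 16 kDa and doubly charged ones around 7.5 to 8 kDa. Together with the reddish-brown colour, that points to too little washing, leaving blood protein to suppress the bacterial signal. Yesterday's results make bad lysis buffer unlikely.

Get or make more wash solution, then repeat from fresh aliquots of the bottles. Keep the specified lysis time and mix thoroughly. Do every wash in the procedure at full volume, including any water rinses, letting each pull through completely. The material should be off-white or pale before you scrape it, so rinse again if it isn't. Spot a thin layer, in duplicate, because too much material also spoils spectra.

Try one bottle first. If it stays coloured or filters slowly despite full washing, suspect an overloaded filter or incomplete lysis. Use less broth on a fresh filter and check your buffer ratio and timing. If it is pale but still won't match, check the test standard and try a formic acid overlay.

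If you can't get more wash, identify from subculture, where E. coli often gives enough growth in four to six hours. For patient samples, tell the shift lead about the delay and note the shortened wash.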